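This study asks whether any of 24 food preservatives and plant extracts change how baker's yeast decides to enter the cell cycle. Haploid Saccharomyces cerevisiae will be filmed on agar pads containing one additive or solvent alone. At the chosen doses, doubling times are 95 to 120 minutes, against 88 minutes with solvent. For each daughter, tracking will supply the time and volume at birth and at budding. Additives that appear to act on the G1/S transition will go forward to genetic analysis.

The primary outcome will be G1 duration at matched birth volume. Daughters of a given size wait about equally long at doubling times of 86–124 minutes, so an additive that merely slows growth should reduce volume gain. A volume endpoint would misreport this as early entry and could conceal a true delay.

We will analyze at least 100 daughters per condition, all born 100 minutes or more before filming stops. The overlap of the central 80% of treated and control birth volumes will be split into ten equal-width bins. The score will be treated minus control median duration, averaged across bins. Per-bin rank-sum P values will be combined by Fisher's method, with an initial cutoff of 0.001. Independent solvent replicates will set the minimum effect, and hits will be confirmed with 300 daughters.

Reduced gain with normal timing will be classified as a growth effect.

Chemical slowing is only assumed to resemble nutritional slowing. We will check the nutritional baseline by confirming that untreated cells on carbon sources spanning these rates share one curve of duration against birth volume.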